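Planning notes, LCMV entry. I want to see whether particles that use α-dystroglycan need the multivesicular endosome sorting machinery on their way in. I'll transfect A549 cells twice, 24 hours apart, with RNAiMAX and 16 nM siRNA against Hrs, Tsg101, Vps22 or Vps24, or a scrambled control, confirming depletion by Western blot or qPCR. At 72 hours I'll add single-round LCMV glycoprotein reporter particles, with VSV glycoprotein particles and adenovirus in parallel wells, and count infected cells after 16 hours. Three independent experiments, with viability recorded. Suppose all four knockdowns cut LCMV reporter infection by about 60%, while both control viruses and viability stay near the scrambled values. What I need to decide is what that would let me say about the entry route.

I first want to know whether three days of depletion could simply leave the cells poor hosts. Normal viability and normal infection by both controls argue strongly against that. VSV glycoprotein mediates fusion mainly from early endosomes, so it shows that uptake and early acidification still work. Provided those particles share the LCMV particles' core and reporter, they also cover the steps after fusion. Similar effects from four different targets make an siRNA off-target explanation unlikely.

What the controls don't cover is α-dystroglycan, since neither uses it. Could I just be losing attachment sites? To explain the result, all four knockdowns would have to remove a substantial share of functional surface receptor, probably more than half, while sparing the controls' receptors. These proteins mainly send membrane cargo for degradation, so depleting them tends to preserve receptors or hold them in endosomes. Recycling can suffer, but a large, similar and selective loss across ESCRT-0, -I, -II and -III seems much less likely than a shared role in the virus's passage. Surface staining for glycosylated α-dystroglycan or a cold-binding assay would be useful confirmation, though I wouldn't expect either to overturn the reading.

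I also need to consider how precisely this locates the requirement. ESCRT depletion affects both the formation of intraluminal vesicles and the maturation of the endosome around them, and an infection count cannot separate those. The remaining 40% needn't imply a second route, since knockdown is incomplete.

I would say that efficient LCMV glycoprotein-mediated entry into A549 cells depends on the ESCRT machinery, supporting a route through multivesicular endosomes before fusion in a late compartment. I would stop short of claiming that the particles themselves enter intraluminal vesicles, or that every virus using α-dystroglycan behaves this way.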